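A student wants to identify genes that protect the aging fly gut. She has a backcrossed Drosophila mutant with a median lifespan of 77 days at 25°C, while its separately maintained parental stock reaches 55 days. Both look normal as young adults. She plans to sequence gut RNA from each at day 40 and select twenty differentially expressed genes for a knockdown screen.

A stock's lifespan reflects its infections as well as its genes, and symptomless Nora virus is common in laboratory flies.

**1. Why might her candidate list mislead?**

An infected control can make an unaffected mutant appear 30–60% longer-lived, so her genes might merely mark gut infection. A 55-day median offers no comfort when healthy flies can reach 70–90.

**2. What should precede sequencing?**

She should assay both stocks for Nora, and ideally A, C and sigma viruses, by RT-qPCR on flies aged three weeks or more, including a positive control and host reference gene. Any positive means treating embryos from both with 3% bleach for three minutes, followed by two one-minute distilled water rinses. Sigma survives this. Bacteria should come from fresh food or cultures, because untested feces can restore the virus. After at least two generations she retests, handles clean lines apart, and checks each aged cohort for reinfection.

**3. Which result justifies the screen?**

The gap should persist in an ANOVA on medians from at least three clean cohorts, then pass genetic rescue. If it closes, the screen loses its premise. That would not prove Nora responsible, since bleach removes other microbes too, and the evidence for Nora's effect is correlational.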